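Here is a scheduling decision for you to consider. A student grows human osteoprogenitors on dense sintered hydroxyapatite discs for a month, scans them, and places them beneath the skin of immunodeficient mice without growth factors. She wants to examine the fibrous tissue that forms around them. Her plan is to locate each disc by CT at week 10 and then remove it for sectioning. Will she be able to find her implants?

She should keep her week 10 scan and collect the discs as planned. You would worry about that date if the signal came from mineral laid down in a cultured hydrogel. Without BMP-2, such mineral can show for three weeks and be resorbed after about five. But her discs are dense sintered hydroxyapatite. The ceramic itself supplies the contrast and resorbs very slowly, whatever happens to the cells' deposits. She can locate each disc by CT, excise it with its surrounding tissue and section it, with no need for an earlier endpoint.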